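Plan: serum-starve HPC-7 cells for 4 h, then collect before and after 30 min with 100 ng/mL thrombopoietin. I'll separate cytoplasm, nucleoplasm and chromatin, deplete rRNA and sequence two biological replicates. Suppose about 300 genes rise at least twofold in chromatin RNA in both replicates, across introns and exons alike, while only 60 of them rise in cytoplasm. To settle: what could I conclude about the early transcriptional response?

Let's first ask what this fractionation needs. It was worked out on cultured animal cells, and relies on gentle lysis leaving nuclei intact and on engaged polymerase holding nascent RNA to chromatin through a urea and detergent wash. HPC-7 cells are mouse blood progenitors growing in suspension, with ordinary nuclei and no wall or tough matrix. They have those properties, and they also carry Mpl, the thrombopoietin receptor.

Could we be seeing mature RNA that has stuck to chromatin or become more stable? That would mainly raise exon reads. We have introns rising alongside exons, and cytoplasmic carryover could hardly explain 240 genes that don't rise in the cytoplasm. Slower splicing could raise intron reads, but it is an unlikely explanation for matching increases across whole transcripts at hundreds of genes.

Does the gap between 300 and 60 suggest a problem? At roughly 2 to 3 kb per minute, polymerase needs 20 to 30 minutes to cross a 60 kb gene, before we allow for signalling and export. New messages then join an existing pool that often turns over in hours. We therefore expect the cytoplasm to lag.

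We can conclude that thrombopoietin treatment of starved HPC-7 cells is followed within 30 minutes by increased transcription of about 300 genes, with 60 already showing increased cytoplasmic RNA. Those 60 are probably enriched for short, strongly induced genes with unstable messages. The other 240 most likely reflect ordinary delay and dilution, so we need not invoke an export block.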